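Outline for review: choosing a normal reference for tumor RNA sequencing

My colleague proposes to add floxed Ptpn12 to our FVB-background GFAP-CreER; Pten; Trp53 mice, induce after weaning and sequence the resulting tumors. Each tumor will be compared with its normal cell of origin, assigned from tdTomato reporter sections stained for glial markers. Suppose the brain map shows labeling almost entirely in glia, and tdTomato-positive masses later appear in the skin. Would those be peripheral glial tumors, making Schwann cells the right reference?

Review: That result would not establish a glial origin. The reporter marks descendants of any cell in which Cre acted, and a brain map with glial stains cannot identify the cells that recombine in skin.

One GFAP-CreER line, on a mainly FVB/NJ background, is active in rare skin endothelial cells. Deleting these three genes with it at four to six weeks gives angiosarcoma, mostly cutaneous, in nearly all mice, because the triple deletion is sufficient to produce tumors from endothelium. The Pten/Trp53 cross gives no vascular skin lesions and so offers no warning. If our masses were angiosarcomas, comparing them with Schwann cells would confuse lineage differences with cancer changes.

Since lines, backgrounds and induction ages may differ, I recommend checking our stock before the cross.

1. Put reporter mice through the proposed induction, and include both uninduced and Cre-negative animals.
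2. Take skin from several sites in several mice, together with brain and mediastinal tissue. The known line occasionally gives mediastinal angiosarcoma.
3. Cut frozen sections at 12 µm and stain for CD31 at 1:100 with tyramide amplification.
4. Select vessels by CD31, then examine them for tdTomato. This matters most, because browsing the abundant red cells can easily miss a rare lineage. Resolve apparent overlaps with confocal stacks.
5. Tally the endothelial cells inspected. If none of N is labeled, the 95% upper bound is about 3/N, given independent labeling. Report it as the detection limit for those tissues and that dosing, without calling it safe.
6. Compare the controls. Endothelial signal absent from Cre-negative mice shows that the driver reaches the lineage, and signal in uninduced mice shows that it does so without tamoxifen.

If any endothelium recombines, include it among the candidate origins, watch for dark skin lesions and open the chest at necropsy. Choose the sequencing reference after each mass has been identified by histology and lineage staining, including CD31.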